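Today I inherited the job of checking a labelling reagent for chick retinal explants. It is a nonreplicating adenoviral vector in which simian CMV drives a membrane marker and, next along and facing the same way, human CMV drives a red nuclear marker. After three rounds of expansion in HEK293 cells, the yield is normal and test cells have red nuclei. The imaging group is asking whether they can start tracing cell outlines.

The membrane marker lies between two related promoters. Even at roughly 61% identity, they can recombine and remove it from most genomes by this passage, leaving the nuclei red. Evidence is limited, so I need to test our batch. I will digest purified viral DNA alongside its plasmid and see whether the membrane marker fragment has faded against the backbone bands. If it has faded substantially, I will have the vector remade with human CMV and unrelated EF1α, using distinct polyadenylation signals, and repeat the digest before anyone starts imaging.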